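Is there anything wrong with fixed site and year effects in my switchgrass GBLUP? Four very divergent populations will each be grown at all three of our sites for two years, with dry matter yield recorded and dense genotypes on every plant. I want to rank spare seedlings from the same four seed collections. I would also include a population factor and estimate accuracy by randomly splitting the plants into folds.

Best answer: Your plan is sound. The case to worry about is ranking switchgrass within a strongly differentiated population that has no members in training. There, a population factor or fixed principal components can reduce accuracy while random folds look reassuring. The default then is an intercept alone, checked by holding out complete populations because the outcome is not the same in every lab.

Your seedlings come from the very populations you are training on. Models with and without the population factor nearly tie in that setting, and random folds reproduce the prediction you actually need.

The site and year terms are appropriate too. Every population grows in every environment, so you can remove environmental differences without stripping out genetic ones.

Keep all records from a given plant in one fold, and correlate held-out predictions with adjusted yields within each population if that is where you will select. Then fit the model you described to the full data and rank your seedlings.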